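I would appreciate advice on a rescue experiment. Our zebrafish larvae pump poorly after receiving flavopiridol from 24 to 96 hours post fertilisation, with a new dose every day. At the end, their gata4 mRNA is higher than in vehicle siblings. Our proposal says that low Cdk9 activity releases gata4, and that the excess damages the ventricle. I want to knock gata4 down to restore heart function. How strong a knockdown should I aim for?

You cannot choose a strength yet, because gata4 may be too low when the damage begins. Under flavopiridol it can decline early and exceed control levels only later, by which time Cdk9's phosphorylation of polymerase II may have returned despite redosing. A knockdown could deepen the original shortage. Poor pumping at the end does not settle this, since the defect can persist after inhibition fades.

I would do the following before ordering reagents.

1. Rerun the treatment with vehicle siblings, freezing RNA and protein samples at around 28, 36, 48, 72 and 96 hours post fertilisation. Note when pumping first worsens.
2. Measure polymerase II phospho-Ser2, Cdk9 and a loading control by western blot throughout. Total polymerase II, if you can detect it, separates loss of the modification from loss of the enzyme.
3. For each stage, work out the treated-to-vehicle ratio of normalised phospho-Ser2. A ratio that drifts back up to one points to adaptation. Extra Cdk9 supports that reading but cannot establish it.
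4. Let the first clearly inhibited stage decide the hypothesis. If gata4 is down there, the data favour Cdk9 promoting its expression, and restoring gata4 early becomes the more logical rescue. If it is already up, your proposal remains worth testing. An increase that follows a dip may be rebound, whether or not phosphorylation recovers.
5. Seek the same direction by reducing Cdk9 genetically, since the drug also acts on other kinases. Confirm substantial protein depletion before trusting a negative result.

What is known about this reversal comes from limited work on whole larvae, so check cardiac tissue if you can. Neither direct control of gata4 nor its role in your defect is established. For now, the proposal should say that extended treatment raises gata4, that the kinase may be active again by then, and that the rise could be compensation.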